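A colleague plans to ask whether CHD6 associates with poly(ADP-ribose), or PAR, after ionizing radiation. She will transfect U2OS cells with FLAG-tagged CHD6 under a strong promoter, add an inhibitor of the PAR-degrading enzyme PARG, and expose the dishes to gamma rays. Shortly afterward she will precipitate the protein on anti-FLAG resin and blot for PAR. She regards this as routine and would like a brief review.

The detail that matters is that the cells making the PAR will also be overexpressing CHD6. In peroxide-treated HEK293 cells, that sharply reduces the polymer despite PARG inhibition and makes an empty precipitate uninformative. Her irradiated U2OS cells may or may not behave that way. Enough PAR forms after laser damage to recruit CHD6, but that does not settle what gamma rays will do.

She should first treat fusion and tag-only cultures with 5 µM PARG inhibitor, with and without her radiation dose, and harvest at her intended time. Whole lysates should be blotted for PAR, FLAG and a loading control, with clear induction required in the tag-only cells. If few cells are transfected, she should stain for PAR and score only tag-positive ones.

Comparable induction would justify her immunoprecipitation. If the fusion cells have much less, she should test association with supplied polymer by rotating PARG-inhibited extract with biotin-PAR on streptavidin beads and blotting for FLAG, alongside biotin-only, tag-only and CHD4 controls. I recommend running the lysate comparison now and letting it choose the assay.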